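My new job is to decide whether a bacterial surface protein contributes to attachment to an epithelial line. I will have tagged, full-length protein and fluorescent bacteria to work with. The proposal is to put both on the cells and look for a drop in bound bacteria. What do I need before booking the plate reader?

I need to know what the protein sticks to. Anything that grips both partners could join them, as Lp_0018 joins Lactobacillus plantarum to carcinoma cells, boosting adhesion around ten- to thirtyfold at 10 µg/ml.

I'll check each partner by flow cytometry, look for clumps, and compare adhesion against albumin. No bacterial binding and no rise would persuade me to keep the full-length reagent. Otherwise I'll trim away the bacteria-binding region, shifting the cut until only host binding survives.

Fragment, full-length protein and albumin then go into parallel wells at 10 µg/ml, with bacteria at an OD600 around 0.5, for an hour, followed by three washes in phosphate-buffered saline.

Trimmed Lp_0018 stops enhancing, yet inhibits only partly and can fail on a given line. So I'd try a higher dose or another line before giving up. With a drop, my leading explanation would be blockade of sites my candidate uses for attachment. A deletion mutant that attached normally would turn me toward other adhesins sharing those sites. I'll book the cytometer first.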